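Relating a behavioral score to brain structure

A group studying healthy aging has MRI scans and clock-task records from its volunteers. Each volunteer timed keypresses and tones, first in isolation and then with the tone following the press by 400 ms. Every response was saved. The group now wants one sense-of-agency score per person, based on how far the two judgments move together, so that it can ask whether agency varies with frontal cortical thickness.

Mean timing judgments converge both when perception binds two events and when people sometimes report the wrong one. At 400 ms, a 5% error rate adds about 20 ms per event, or 40 ms to a combined score. If thinner cortex accompanies more mistakes, that score could correlate with anatomy without any perceptual difference.

Establish what the scores reflect before correlating them. Express all reports relative to the press, without trimming. Use each volunteer's baseline means and variances to fix normal densities fA and fO, adding 400 ms to the tone's mean error. Fit press reports with (1 − p)fA + p·fO and tone reports with the reverse, sharing p. Compare this mixture by AIC with the null, p = 0, and with causal-inference models, which integrate the signals according to how probably they are linked. Differences under about 2.5 are ties. Confirm by simulation that the trial counts can separate these models.

Plan to run the anatomical analysis with and without volunteers favoring the mixture. An association that depends on them may concern reporting accuracy, although their fits do not rule out binding.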